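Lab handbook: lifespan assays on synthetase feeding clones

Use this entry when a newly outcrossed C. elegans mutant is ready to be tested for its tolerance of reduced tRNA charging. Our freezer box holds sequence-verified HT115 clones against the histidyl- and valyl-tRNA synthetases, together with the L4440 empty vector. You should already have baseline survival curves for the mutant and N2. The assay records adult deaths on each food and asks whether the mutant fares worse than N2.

1. **Allow time to calibrate each clone for partial knockdown.** This matters more than anything else below. Both enzymes are essential, and full induction can cause damage beyond what a protective pathway can offset, making a sensitive mutant look like N2.
2. **Start overnight cultures in LB with 50 µg/mL ampicillin and 10 µg/mL tetracycline.** These maintain selection. Subculture in ampicillin alone, since tetracycline during induction can impair RNAi.
3. **Induce pilot cultures at 0.1, 0.25 and 1 mM IPTG.** The middle value is our starting guess and has little evidence behind it. A dose that suits one synthetase clone may be too severe for the other.
4. **Induce for 3 hours and seed at a fixed density.** Changes in either can alter the effective dose.
5. **Initially pour plates with the same IPTG concentration as the culture.** Stock 1 mM plates could undo the weaker induction. Adjust the plate level if the pilot calls for it.
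6. **Transfer animals at late L4.** Feeding from hatching can halt development.
7. **Adopt the condition that trims N2 mean lifespan by roughly 15–20%.** This imposes real stress while leaving room for protection to show. Losses approaching 40% can erase the gap between strains.
8. **Assay N2 and the mutant together, at two doses if possible.** Give each an identically induced L4440 control, so that baseline differences are not attributed to RNAi.
9. **Collect worms for qRT-PCR.** Unequal silencing could masquerade as unequal tolerance.
10. **Test the treated strains against each other by log-rank.** Also record 1 − (RNAi mean lifespan / L4440 mean lifespan) for each, which scales the harm to that strain's own baseline.
11. **Revisit the dose before logging a negative result.** Rapid, simultaneous death calls for less IPTG, while no response in either strain calls for more.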